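A control electrode is meant to remove background from a protein sensor's voltage. Coated with an irrelevant antibody fragment, it should ignore the sample. Yet passing proteins can raise its potential, for reasons unknown, so subtraction exaggerates a falling signal or masks a rising one. A corrected number cannot tell you which of its ingredients moved.

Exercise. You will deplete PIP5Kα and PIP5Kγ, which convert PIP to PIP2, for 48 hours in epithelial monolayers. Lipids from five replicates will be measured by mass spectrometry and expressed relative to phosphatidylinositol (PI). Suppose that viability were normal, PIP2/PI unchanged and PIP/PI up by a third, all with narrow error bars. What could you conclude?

Solution. Both results rest on one reference that has itself been treated, and a single shift in it can hide one effect while inventing another. PI occupies the control electrode's position, though it enters by division. This knockdown can lower PI in viable cells. If PI and PIP2 each fell by a quarter while PIP stayed constant, you would obtain exactly these ratios. You would also obtain them if accumulating substrate kept PIP2 normal.

You therefore cannot claim compensation until PI is shown to be stable. Inspect it separately, against its internal standard and cell counts. If it has shifted, recalculate each lipid using its standard and independent input. Should that prove too noisy, the correct conclusion is "undetermined". Follow up with about 30 minutes of pan-PIP5K inhibition at several doses, looking for falling PIP2 and rising PIP while PI holds steady.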